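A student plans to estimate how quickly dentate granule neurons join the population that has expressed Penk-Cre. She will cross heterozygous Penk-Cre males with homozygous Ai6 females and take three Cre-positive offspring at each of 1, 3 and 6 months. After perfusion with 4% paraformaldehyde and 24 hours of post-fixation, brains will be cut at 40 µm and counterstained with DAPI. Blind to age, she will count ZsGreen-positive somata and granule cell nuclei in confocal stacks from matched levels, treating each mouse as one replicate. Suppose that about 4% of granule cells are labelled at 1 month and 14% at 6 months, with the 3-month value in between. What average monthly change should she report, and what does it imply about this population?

Let's start with what green means. Cre permanently removes the stop cassette in Ai6, after which a constitutive promoter drives ZsGreen. We are therefore counting cells that have ever recombined, and every mouse has one Cre allele and one reporter copy.

What else differs between young and old mice? Older cells have had longer to accumulate ZsGreen, so detection errors might not cancel. But to explain 4% against 14%, we would have to miss about seven in ten recombined cells at one month. Ai6 is very bright and fills somata within days, so that is unlikely. Cre-independent activation would have to light up a tenth of the granule layer, far beyond the expected leak, while any toxicity would tend to remove green cells.

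Then we have the denominator, since granule cells are still being added after one month. Unlabelled newcomers dilute the fraction, so they cannot create the rise. To get it by losing unlabelled cells, we would need roughly 70% of the layer to vanish. Growth simply means that our slope is a net change in proportion, which may somewhat understate recruitment.

So we take 14 minus 4 and divide by five months, and she should report an average gain of about 2 percentage points per month, or 3.5-fold overall. The population with a history of Penk-Cre expression keeps expanding into adulthood as more granule neurons become labelled. That does not tell us how many currently express Penk, or whether the recruits are newborn neurons or older ones switching it on.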